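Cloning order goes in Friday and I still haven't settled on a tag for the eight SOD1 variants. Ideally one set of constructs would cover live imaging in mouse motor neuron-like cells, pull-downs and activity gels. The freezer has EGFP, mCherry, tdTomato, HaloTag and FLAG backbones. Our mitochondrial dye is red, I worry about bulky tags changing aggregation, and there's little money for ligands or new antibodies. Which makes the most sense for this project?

Plan on two sets: EGFP for imaging and pull-downs, and tdTomato for activity gels. On 7.5% Tris-glycine native gels, SOD1-EGFP runs too close to mouse SOD1 to quantify its activity accurately, while SOD1-tdTomato separates well enough.

EGFP works alongside your red mitochondrial dye, needs no ligand and is widely used for SOD1 aggregation studies. Put it on the C terminus with a flexible linker of 10 to 15 residues, and include A206K in Friday's order to suppress EGFP dimerization. For pull-downs, use an existing GFP antibody or a small pack of GFP nanobody beads, at about 10 to 20 µL of slurry per sample.

For imaging, both mCherry and tdTomato clash with your dye, and HaloTag is larger than EGFP and needs ligands. FLAG is smallest, but means giving up live imaging.

Your size concern is reasonable, since EGFP is 27 kDa and tdTomato 54 kDa against SOD1's 16 kDa. Keep expression modest, compare variants with the equivalent wild-type fusion at matched brightness, and add FLAG or untagged versions of wild type and one or two key variants to confirm the main findings.

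On activity gels, scan fluorescence before NBT staining. Separation may differ on your gels, so always check that untransfected lysate gives no clearing at the fusion's position. A fusion can also run near endogenous SOD2 or pair with mouse SOD1, and either can make an inactive variant look active.

If you are having the inserts synthesized, omit the stop codon and use ends compatible with all three backbones, so you buy each variant once and switching to tdTomato or FLAG is a simple subclone.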